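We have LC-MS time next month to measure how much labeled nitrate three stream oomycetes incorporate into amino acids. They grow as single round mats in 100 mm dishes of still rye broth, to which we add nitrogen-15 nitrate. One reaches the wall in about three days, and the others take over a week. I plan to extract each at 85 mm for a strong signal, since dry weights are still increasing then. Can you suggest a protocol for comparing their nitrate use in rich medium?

Set each harvest by the free amino acids remaining in the broth. An 85 mm mat covers 72% of your dish, where very little may be left, and roughly half can be consumed by 20% coverage. Dry weight can keep increasing after exhaustion, so it offers no reassurance, and neither would residual sugar.

This matters because some oomycetes draw much more heavily on nitrate in depleted broth, while others hardly change. Even equally depleted cultures could give you a misleading ranking.

1. Prepare one batch of medium and pour it to a constant depth, such as 3 mm. Freeze an uninoculated portion. Include the same nitrate supplement in the pilot and the labeling run.
2. For each species, collect pilot broth from about 10% to 80% coverage, calculated as (mat diameter / dish diameter)². Sample the fast grower often, since it could cross most of that range in a day.
3. Filter away hyphae, precipitate protein, and measure free amino acids and ammonium on an amino acid analyzer. Ninhydrin against glycine standards is cheaper, but it counts ammonium too. Divide the spent concentration by the uninoculated concentration.
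4. Choose a size for each species that leaves about half or more. Try 45 mm first, and finish the labeling by that size. Get your signal by pooling small mats.
5. Freeze broth from every labeled dish at extraction and assay it, because a vigorous inoculum can run ahead of schedule.
6. Apply an acceptance range chosen beforehand, before pooling or injecting extracts. Keeping 40–70% remaining is reasonable, though it has not been validated.
7. Check that residual concentrations agree across species, and publish them beside the enrichment values.

It is not known exactly where starvation responses start. You can check your choice by labeling some younger mats for the same duration and seeing whether the ranking holds.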